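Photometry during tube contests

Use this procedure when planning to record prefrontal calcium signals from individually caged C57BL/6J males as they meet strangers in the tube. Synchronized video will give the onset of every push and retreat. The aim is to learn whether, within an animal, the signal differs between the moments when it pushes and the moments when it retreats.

1. Confirm what is being labeled. Lasting ranks need checking in your own mice, because in such males they are unstable over a week of tube-only testing and steadier after resident-intruder encounters, though evidence is sparse and varies by lab. Here the labels are momentary actions, which require no hierarchy.
2. Mark events from the video, since a push remains a push whoever wins tomorrow.
3. Average the aligned signals by action within each mouse, because its events are not independent.
4. Proceed with the usual paired comparison, without adding home-cage encounters.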